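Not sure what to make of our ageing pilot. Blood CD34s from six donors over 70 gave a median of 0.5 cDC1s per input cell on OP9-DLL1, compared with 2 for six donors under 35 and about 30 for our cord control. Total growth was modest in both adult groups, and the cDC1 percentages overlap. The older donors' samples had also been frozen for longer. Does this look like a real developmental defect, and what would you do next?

It could be a real age effect, but it doesn't yet show a cDC1 developmental defect. Fourfold fewer cDC1s with overlapping percentages points more towards poorer progenitor survival or proliferation, and age is confounded with storage. The cord result shows that the system works for cord cells, and a large gap between cord and adult blood is expected on these feeders.

First, plot each donor's total human cells per input and cDC1 percentage separately, since modest growth in both groups could hide a severalfold difference. Six per group is small, so check whether one or two donors or a particular run drive the result. Look at yield against storage time and post-thaw viability within each group. Years in stable liquid nitrogen usually matter little, whereas storage at minus 80, processing delays and different freezing methods can matter a lot.

Next, I would repeat with fresh or identically frozen samples, running young and old together. Use the pilot's variance on a log scale to set numbers, expecting perhaps ten to twelve donors per group. Sort equal numbers of viable CD34+ cells into triplicate wells and record CD38, CD45RA and CD123, because a different starting mix of progenitors could explain the gap. Take bead-based counts at about days 3, 7, 14 and 21, adding cDC2s, pDCs and monocytes at the later harvests. Freezing part of a few fresh samples will show whether older cells tolerate it less well.

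Early loss would suggest poor survival, while fewer cells of every lineage would suggest a general growth defect. A selective cDC1 shortfall among cells that grew equally well would support your hypothesis. If the gap persists, limiting dilution, from roughly 3 to 300 cells per well, will help separate fewer competent progenitors from smaller output per progenitor.

The feeders may be limiting both adult groups, since non-mobilised blood progenitors can grow poorly on OP9 lines alone. Before the repeat, try irradiated human bone marrow mesenchymal stromal cells mixed 3:1 with OP9-DLL1, which can improve growth considerably. Results vary between labs, so compare it with a mixed OP9/OP9-DLL1 layer on two donors, then use the better one for both ages. I would keep pre-expansion out of the main comparison, because it could select away the difference you want to measure.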